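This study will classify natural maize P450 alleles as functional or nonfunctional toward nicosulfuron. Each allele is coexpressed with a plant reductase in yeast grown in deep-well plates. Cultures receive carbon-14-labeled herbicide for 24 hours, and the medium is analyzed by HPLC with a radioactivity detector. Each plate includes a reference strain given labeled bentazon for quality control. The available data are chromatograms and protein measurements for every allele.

Blank wells will remain unclassified. Whatever the detector, intact yeast can yield no detectable nicosulfuron product despite containing active enzyme. Neither protein abundance nor the bentazon reference excludes this.

Classification will instead rest on microsomes incubated with 200 µM nicosulfuron and 1 mM NADPH at 28 °C for 20 minutes, extended to 120 for weak activity. A run will be accepted only if known active CYP81A9 converts nicosulfuron. Alleles will be scored functional when product exceeds empty-vector and no-NADPH controls and is verified by accurate mass and fragmentation.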